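A label shows where it ended up, which may be well beyond the thing it was meant to mark.

In brain mapping, a tracer placed in the mouse cerebellar nuclei can also enter nearby parabrachial neurons, probably by following a fiber tract. Their targets then pass for cerebellar ones. The leak can recur in every animal, so agreement among mice doesn't exclude it.

In marmoset breeding, a male with a transgenic littermate can have fluorescent sperm without detectable transgene in them. The evidence is thin, but immune cells acquired from the sibling possibly supply the protein. In each case, the labeled population is larger than the true one.

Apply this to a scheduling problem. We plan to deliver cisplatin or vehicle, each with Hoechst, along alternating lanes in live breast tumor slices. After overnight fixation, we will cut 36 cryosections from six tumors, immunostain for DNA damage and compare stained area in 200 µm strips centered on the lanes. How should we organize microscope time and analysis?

Every measurement depends on positions read from an unanchored label. If it moves during processing, all replicates inherit the error.

| Part | Brain | Marmoset | Slice |
|---|---|---|---|
| Label | Tracer | Fluorescent protein | Hoechst |
| Unintended recipient | Nearby neurons | Non-carrier's sperm | Nuclei between lanes |
| False inference | Extra connections | Extra carrier | Wider delivery |

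Blurred lanes would leave strips misplaced, or impossible to place, and an effective drug could look weak. Extra tumors would not help.

The cases share a logic, but the trigger here is known only from observation. Hoechst can remain in lanes through fixation and cryosectioning, then spread to all nuclei when sections are wetted.

Schedule two sessions for each section. In the first, image it air-dried, with no buffer, mountant or coverslip, and confirm that the bands match the device's spacing. Then immunostain and image again. Align by tissue landmarks, never by the damage signal, keeping the error far below 200 µm. Mark lane centers on the dry image and transfer them to the stained one before comparing cisplatin with vehicle.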